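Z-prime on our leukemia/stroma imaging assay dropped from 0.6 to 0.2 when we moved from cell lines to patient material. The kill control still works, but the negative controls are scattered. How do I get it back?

My best bet is that too few live blasts remain in each well, so small differences in seeding and survival dominate. Patient cells often die after thawing and barely divide, which also narrows your window.

Plot the negative controls as a plate map and inspect the highest and lowest wells. Uniformly low counts point to survival. Thaw into medium with DNase I, rest for one to two hours, remove dead cells if viability is below about 70%, and seed two to three times more viable blasts.

Random scatter with clumps, or a trend in dispensing order, points to seeding if the layer is intact. Use a 40 µm strainer and remix the reservoir often. Edge effects or unevenly seeded stroma call for PBS in the outer wells and 20 to 30 minutes at room temperature after seeding. If the wells look alike but counts differ, retune segmentation on patient cells and image more of each well.

Holes and clumps that form only in coculture wells suggest detachment, which patient blasts in fresh serum-free medium can trigger. Suspend them in assay medium conditioned on stroma for three days and spun clear, and add this to the existing medium as one third of the final volume. The benefit may vary, so compare with fresh medium.

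Next, run a controls-only plate with three densities, 12 wells each of vehicle and kill control per density, and DMSO matched at 0.1% or less. Aim for a negative control CV near 10%, which gives a Z-prime above 0.5 if killing is clean.

For samples that still fade, shorten the assay or add supportive cytokines. A Z-prime of 0.3 to 0.4 can be workable for replicated dose-response curves, although more replicates won't raise Z-prime itself.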